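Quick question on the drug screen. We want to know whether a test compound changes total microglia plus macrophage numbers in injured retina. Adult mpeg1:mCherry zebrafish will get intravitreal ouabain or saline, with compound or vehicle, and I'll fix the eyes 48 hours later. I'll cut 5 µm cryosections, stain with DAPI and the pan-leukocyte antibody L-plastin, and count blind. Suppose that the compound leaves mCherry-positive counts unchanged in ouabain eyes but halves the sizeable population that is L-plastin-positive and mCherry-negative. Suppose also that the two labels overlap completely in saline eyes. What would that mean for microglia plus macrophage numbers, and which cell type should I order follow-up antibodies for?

The inference depends on what an L-plastin-positive, mCherry-negative cell is in an injured retina. L-plastin marks leukocytes broadly, whereas mCherry reports the activity of one promoter fragment after enough protein has accumulated and matured. Unchanged red counts establish unchanged microglia plus macrophage numbers only if nearly all those cells are red at 48 hours.

Complete overlap in saline eyes shows that the reporter labels resting residents, and argues against general antibody background or loss of fluorescence during fixation. It cannot validate the reporter in cells that appear only after injury. Newly recruited monocytes may not yet have accumulated mCherry, and activated or dividing microglia may downregulate or dilute it. Either would produce the population described.

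Neutrophils would give the same staining and are the obvious rival. However, they usually dominate early, whereas a retina full of dying neurons at two days should be dominated by mononuclear phagocytes. They remain possible, but absence of mCherry does not identify them. Lymphocytes are less likely to form a sizeable population this soon. Thin sections could separate a nucleus from its labelled processes, but both markers should label the cell body, and the saline overlap argues against a large sectioning artefact.

Could the compound simply increase reporter expression, turning negative cells red? Red counts should then rise, unless an offsetting loss occurred. With red counts steady and the negative population halved, total leukocyte counts have fallen. The unresolved point is the lineage of the missing cells, which requires a positive marker independent of the transgene.

Do not report microglia plus macrophage numbers as unchanged. They have more likely than not fallen, through loss of reporter-negative cells, although this is unproven. Order antibodies for macrophages and microglia, using a zebrafish-validated set such as Mfap4 and 4C4, and recount alongside L-plastin and mCherry. Include Mpx as a neutrophil exclusion stain before assigning the loss.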